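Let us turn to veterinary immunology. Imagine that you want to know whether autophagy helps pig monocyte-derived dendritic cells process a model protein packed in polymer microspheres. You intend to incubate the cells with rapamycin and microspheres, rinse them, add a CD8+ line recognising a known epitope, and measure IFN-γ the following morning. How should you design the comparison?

Your cytokine reports on the whole encounter between two cells, and processing is only one part of it. We know that human T2 cells and EBV-transformed B cells exposed to rapamycin elicit less IFN-γ after extensive washing, even when given ready-made peptide. Their early viability, uptake and MHC-I give no hint of trouble. Whether your pig cells do the same is something to check.

So begin with a small pilot using a subsaturating amount of the minimal epitope, drug or vehicle, and your ordinary rinse. A steady response makes general suppression unlikely in your hands.

Now comes the essential part. Adjust peptide and microspheres until they give similar responses below the plateau, and carry both through every rapamycin dose. For each antigen, divide the treated response by its own vehicle response. Any suppression is still there, but you can now see it. Compare the two ratios, and measure microsphere uptake too. Reserve the words "possible processing effect" for a gap between the ratios that uptake leaves unexplained.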